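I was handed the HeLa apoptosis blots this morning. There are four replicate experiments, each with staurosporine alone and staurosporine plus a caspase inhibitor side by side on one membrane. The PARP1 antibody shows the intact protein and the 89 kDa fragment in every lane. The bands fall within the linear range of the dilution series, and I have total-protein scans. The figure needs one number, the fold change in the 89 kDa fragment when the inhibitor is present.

I should normalize the fragment band to total protein, divide the inhibitor value by its paired control, and summarize the four ratios. An antibody can respond very differently to a protein and its fragments even when they share the epitope, so reporting the percentage of PARP1 cleaved would require an antibody-independent calibration. My number, though, compares one fragment with itself on the same membrane. Its signal per molecule appears in both numerator and denominator and cancels. Ordinary densitometry answers this question, so I will go ahead with the existing scans.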